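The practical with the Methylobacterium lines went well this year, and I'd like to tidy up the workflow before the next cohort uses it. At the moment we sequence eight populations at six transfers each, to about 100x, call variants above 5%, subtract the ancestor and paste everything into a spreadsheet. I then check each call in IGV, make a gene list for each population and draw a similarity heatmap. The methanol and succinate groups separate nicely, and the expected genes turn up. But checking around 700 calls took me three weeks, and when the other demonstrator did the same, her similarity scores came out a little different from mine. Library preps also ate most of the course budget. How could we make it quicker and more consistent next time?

I'd sequence only the final transfer plus the ancestor, and replace checking every call with a scripted filter. Showing that the two groups separate shouldn't need the time series, so you would go from 48 libraries to nine. Keep freezing the earlier transfers in case you want to follow something up.

- Stay at 100x but raise the cutoff to 10%. A 5% call rests on about five reads, and borderline judgements there probably explain your differing scores.
- Run breseq in polymorphism mode with a fixed version, require at least two supporting reads per strand, and mask repeats and ancestral variants.
- Use one R script to produce the gene lists, Dice similarities and heatmap, with a fixed rule for intergenic mutations.
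- Reserve IGV for recurrent genes and identical calls in several populations, which can be artefacts or contamination. Agree written criteria and record exclusions in a file the script reads.

Try this on this year's endpoint data first. If the methanol and succinate groups still separate and the expected genes appear, you're done. If not, look at what was lost, then adjust the cutoff or add one midpoint. Calls that you and the other demonstrator both accepted make a good benchmark.

For teaching allele trajectories, reuse this year's full series, and give each student five calls to inspect in IGV. Use that series too if students ask which group is more parallel, scoring it with and without mutations seen at only one transfer. These can lower a group's similarity by adding unshared genes, and endpoint data can't identify them.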